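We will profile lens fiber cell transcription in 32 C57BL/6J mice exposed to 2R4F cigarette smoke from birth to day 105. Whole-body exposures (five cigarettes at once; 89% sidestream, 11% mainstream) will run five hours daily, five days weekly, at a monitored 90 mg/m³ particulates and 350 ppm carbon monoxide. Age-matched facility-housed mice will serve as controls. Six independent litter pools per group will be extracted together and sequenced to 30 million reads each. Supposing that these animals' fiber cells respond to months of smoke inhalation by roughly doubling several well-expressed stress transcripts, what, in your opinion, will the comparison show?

Let's follow a mouse through its day. For five hours it breathes chamber air, and we might wonder whether huddling or shallow breathing keeps its dose too low. Those behaviours can trim intake, but they would have to prevent most of it, and there is no clean air to retreat to. At 350 ppm carbon monoxide, we would expect carboxyhaemoglobin of very roughly 20 to 35%, and 90 mg/m³ is a heavy particulate load. Over about 75 sessions, underdosing is not a credible obstacle.

Now we move into a fiber cell. It meets smoke's effects through the surrounding ocular fluids, and as it matures it loses its nucleus and stops transcribing. Could the silent core dilute the response? If half of a transcript's baseline RNA came from unresponsive cells, a doubling would become 1.5-fold. But the young cortical fibers supply most of the intact mRNA, and with exposure starting at birth, they have spent their whole lives under this regimen. Dilution should be modest.

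Then the smoke stops, and our cell waits for collection. A brief response to one session could fade overnight, but we are supposing a response to months of exposure, in cells whose mRNAs tend to be long-lived. With collection soon after the last session, the minutes needed for dissection should neither erase that response nor create a comparable one in controls.

We should therefore see those stress transcripts raised about twofold in the smoke group, a log2 fold change near one, against a largely unchanged background. Crystallins will take a large share of the 30 million reads, but well-expressed genes should still have hundreds to thousands of counts, and six independent pools per group should bring most or all of these changes through false-discovery correction.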